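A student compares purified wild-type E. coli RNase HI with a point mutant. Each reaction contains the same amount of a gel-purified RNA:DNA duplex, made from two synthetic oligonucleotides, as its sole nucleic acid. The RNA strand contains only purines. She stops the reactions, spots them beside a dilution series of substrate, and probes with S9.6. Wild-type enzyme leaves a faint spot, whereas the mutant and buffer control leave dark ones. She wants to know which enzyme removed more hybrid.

**1. When can a dark S9.6 spot represent something other than hybrid?**

It can do so when the sample contains double-stranded RNA, which the antibody also recognizes. Cellular DNA preparations may retain such RNA despite RNase A, in amounts that vary with genotype. Those samples all need RNase III treatment, and only the signal then lost to RNase H counts.

**2. Could that explain these spots?**

No. The reactions contain one defined substrate and no cellular RNA. A purine-only strand cannot form an ordinary RNA duplex with itself, and its only available partner is DNA. Cutting it into fragments does not change that. RNase III would have no contaminant to remove.

**3. How should she analyze the membrane?**

She should read it directly. She subtracts local membrane background, checks that intensities fall within the responsive range of the dilution series, and estimates the hybrid remaining relative to the buffer control. Provided enzyme amounts and incubation times matched, the mutant removed less hybrid. Independent reactions will show how reproducible this semiquantitative comparison is.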